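A chemist making porous plastic particles, by stirring an oily polymer solution into water, might assume that if a little more oil enlarges the pores, much more will be better still. In fact the pores shrink again, possibly because slow hardening lets the pore-forming material escape. Some responses are shaped like a hill, and you can fall off either side.

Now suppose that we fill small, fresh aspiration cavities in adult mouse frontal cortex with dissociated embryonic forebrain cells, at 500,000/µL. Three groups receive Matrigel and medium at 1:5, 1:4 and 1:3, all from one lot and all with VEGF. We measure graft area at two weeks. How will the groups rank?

Again we are turning up one ingredient and hoping that the product follows. Read Matrigel for oil, and graft area for pore size. If there is a hill, then betting on the richest mix overestimates its grafts.

The particles can't tell us where the summit lies. That is a fact about these grafts, and it seems to be near 1:4. Expect that 1:3 may give smaller, inconsistent grafts with gaps, and 1:5 smaller ones, possibly with more vessels. So don't add Matrigel for insurance. Make 1:4 your default, since it sets even at roughly 2 mg/mL, beneath the textbook figure for a firm gel. The evidence is thin and laboratories differ, so verify the ranking yourselves, scoring vessel density separately from fill.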